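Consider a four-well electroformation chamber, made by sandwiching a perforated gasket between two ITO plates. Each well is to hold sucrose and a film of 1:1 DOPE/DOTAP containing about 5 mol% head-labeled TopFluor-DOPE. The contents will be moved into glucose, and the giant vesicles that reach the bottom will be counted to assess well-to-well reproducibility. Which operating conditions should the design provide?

Each count requires a film to swell into vesicles that then sink. Uncooled, this film gives at best a few multivesicular objects that stay afloat, despite plasma cleaning and a stronger, faster field. Four wells would therefore give four empty counts. Cooling permits GUV formation, and extra amplitude with long swelling makes the numbers useful. It follows that every well must be cold. Mount the whole plate on a block that holds it at 3 ± 1 °C, swell for three hours above the DOPC amplitude, and raise the amplitude between runs until the counts suffice.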